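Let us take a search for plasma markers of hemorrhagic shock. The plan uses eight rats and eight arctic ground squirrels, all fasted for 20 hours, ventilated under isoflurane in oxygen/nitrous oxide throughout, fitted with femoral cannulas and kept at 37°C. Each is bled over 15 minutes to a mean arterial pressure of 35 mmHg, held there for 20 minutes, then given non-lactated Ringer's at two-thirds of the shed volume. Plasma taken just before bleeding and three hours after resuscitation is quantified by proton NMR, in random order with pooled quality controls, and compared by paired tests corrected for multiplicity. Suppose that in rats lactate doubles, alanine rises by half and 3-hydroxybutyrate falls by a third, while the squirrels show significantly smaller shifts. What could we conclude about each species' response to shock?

A paired comparison captures everything that happens between two samples, which here includes over three and a half hours of anesthesia, ventilation, surgical stress and further fasting. Isoflurane alone can raise rat lactate by roughly this much, and alanine and ketones can drift too. Identical treatment does not cancel this, because the species may respond differently to anesthesia itself. Although the rat pattern fits poor perfusion, we can conclude only that these metabolites shift less in squirrels over the whole procedure. To attribute either response to shock, we need sham animals of each species, cannulated and anesthetized for the same time without bleeding, and must compare the bled-minus-sham changes.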